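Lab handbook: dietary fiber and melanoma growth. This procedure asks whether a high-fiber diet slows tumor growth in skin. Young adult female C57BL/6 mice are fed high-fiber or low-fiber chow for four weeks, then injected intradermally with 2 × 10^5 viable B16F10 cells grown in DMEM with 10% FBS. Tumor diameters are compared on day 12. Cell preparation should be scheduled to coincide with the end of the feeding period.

The usual preparation is to harvest full dishes, check viability and accept a black pellet as typical of melanoma. However, in at least one stock under these conditions, black cells produce smaller day 12 tumors than gray to white cells. Uneven preparations could thus pass for a diet effect.

1. Thaw early enough for 3–5 passages, and make the first split at 50–60% confluence, so that cells are ready without having been crowded.
2. Seed 1.5 × 10^6 cells in 8 mL per 10 cm dish and split about daily. Stay below 80% confluence, about 6 × 10^6 cells, because denser cultures pellet black.
3. Inspect the pellet before every injection session. This is the key check, since a viability count does not rule out a darkened culture.
4. If it has turned black, try a new vial first. Nobody has shown that sparse replating brings tumor formation back.
5. If it is gray to white and at least 95% viable, inject both diet groups from that one suspension, so that they start with the same cells.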